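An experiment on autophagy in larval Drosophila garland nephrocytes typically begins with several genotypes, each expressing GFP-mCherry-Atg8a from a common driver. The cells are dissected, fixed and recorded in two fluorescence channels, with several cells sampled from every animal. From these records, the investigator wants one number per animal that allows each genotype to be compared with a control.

Let the reporter be produced at rate s per unit volume and removed with rate constant b + a, where a represents autophagy and b all other losses. In this simplified model, its steady concentration is C = s / (b + a).

Counting vesicles requires the label to linger inside them. In nephrocytes it seems to be destroyed promptly, so even abundant autolysosomes need not appear as large fluorescent puncta. Ratios require mherry to track delivery faithfully, but its signal here is uneven.

The usable quantity is thus C, estimated by mean GFP over the entire cell after background subtraction. With s fixed, C falls as a rises. Hence:

Relative GFP = animal's mean cell intensity / mean of control animals.

A value below one implies greater autophagy. To keep s comparable, match the driver, temperature and number of UAS transgenes. Synthesis and cell size may still differ, and the index is not calibrated to a rate.

Fast degradation is an inference, and results conflict among laboratories. Test the prediction yourself: silencing Tor should reduce the index, and silencing Atg5 or Tsc1 should increase it.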